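A virologist using a fluorescent reporter virus would naturally assume that infected cells glow. Yet when the virus fuses and kills cultured cells, they go dark, and some stay attached. Scoring by fluorescence calls these advanced infections uninfected, so cultures should be fixed by the time brightness peaks.

An immunologist might likewise trust a receptor-binding probe to find all the T cells that recognise a vaccine antigen. In tumors it can find fewer than a cytokine assay does, probably because the impaired cells have too few or too weakly binding receptors. In both cases, detection fails as the cell's condition worsens.

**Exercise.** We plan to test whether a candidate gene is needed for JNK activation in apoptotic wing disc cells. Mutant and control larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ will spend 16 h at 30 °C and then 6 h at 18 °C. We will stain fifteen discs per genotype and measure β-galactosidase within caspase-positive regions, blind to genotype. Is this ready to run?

**Solution.** The measurement is confined to failing cells, where a readout can vanish although the event it reports took place. JNK activation corresponds to infection, puc-lacZ to the glow or probe, and late apoptotic cells to those overlooked. The mechanisms may differ, but this schedule does deplete the reporter in dying cells, probably because they are dying. Controls will therefore already be dim, leaving little for the mutation to remove, and a necessary gene could be judged dispensable.

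Like the virologist, we should fix earlier, though this system also sets a lower limit: immediately after a short pulse, caspase is active but the reporter is near baseline. Change to 6 h at 30 °C plus 6 h at 18 °C, which makes puc-lacZ visible in dying cells as well as survivors. Include identically shifted discs without hid, and confirm that dying cells of the control genotype exceed that baseline before comparing mutants.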